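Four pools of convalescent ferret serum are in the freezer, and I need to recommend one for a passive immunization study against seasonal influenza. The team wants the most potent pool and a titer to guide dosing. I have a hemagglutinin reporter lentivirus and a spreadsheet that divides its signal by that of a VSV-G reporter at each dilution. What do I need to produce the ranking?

Ordinarily I would fill in the spreadsheet and sort by titer, but that assumes serum does nothing to VSV-G. Sera from ferrets that have had influenza reportedly reduce its infectivity. Any pool that does so will look less potent than it is. If the pools differ in this respect, I could recommend the wrong one, and even equal inhibition would bias the titer used for dosing.

So the control comes first. Lentivirus with the RdPro envelope seems to escape the effect and would be my starting choice, but I only have VSV-G, which is worth testing before I make more stocks.

Two or three sera normally suffice, though with just four pools I'll include them all. I'll prepare them as for the ranking assay and run duplicate dilutions against VSV-G on one plate, starting at my top concentration and including no-serum wells. If any curve falls, I'll repeat with RdPro. If that also falls, I'll test cell viability and remove the division altogether.

My ranking will use a control only if it stays flat with all four pools.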